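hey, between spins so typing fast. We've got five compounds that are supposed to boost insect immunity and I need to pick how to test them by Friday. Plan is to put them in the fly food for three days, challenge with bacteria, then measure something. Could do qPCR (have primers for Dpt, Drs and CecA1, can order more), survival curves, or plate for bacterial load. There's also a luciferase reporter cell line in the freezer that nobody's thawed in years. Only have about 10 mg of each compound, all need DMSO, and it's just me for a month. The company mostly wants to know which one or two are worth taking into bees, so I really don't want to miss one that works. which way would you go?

I'd use survival as the main screen, then plate bacterial loads for the best two or three. Survival catches protection by any mechanism, while three AMPs could miss a compound acting through phagocytosis, melanization or tolerance. Leave the cells frozen, since they'd cost you time and report on only one pathway.

Spend week one finding infection doses that kill about 50 to 70% of DMSO controls, and checking compound toxicity. Use one Gram-negative and one Gram-positive, such as Providencia rettgeri and Enterococcus faecalis, pricking from OD600 values of about 0.1, 1 and 5. Add blue dye to a few vials to check the flies are eating, and start bottles now so you have enough.

Make 50 mM stocks if they dissolve, and test 25 and 250 µM with 0.5% DMSO in everything. At a molecular weight of 400, 10 mg makes only 100 ml of top-dose food, so mix it into cooled food and layer 1 ml over plain agar. Feed for three days and continue after infection, changing vials every two or three days.

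In weeks two and three, run the screen twice, with three vials of 20 males per compound, dose and pathogen. That's about 1,200 flies a round before controls, so do each pathogen on its own day. Double up the DMSO controls, include sterile-pricked flies at the top dose, and count deaths twice daily early on, for a week in total. This will only reliably detect fairly large effects, so keep anything that trends the right way twice, even with just one pathogen.

In week four, retest the leaders and plate eight to twelve single flies per group before deaths begin. Check whether they inhibit bacterial growth in broth too, since a plain antibiotic would also look like a hit. Freeze spare treated flies along the way, infected and uninfected, so that if survival is flat you can fall back on Dpt and Drs qPCR to rank them. Order Attacin D primers for that too, since it can show extra Imd activity that Dpt misses six hours into a strong P. rettgeri infection. This varies between labs, so check both in an overactive control such as a pirk mutant before trusting a negative.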